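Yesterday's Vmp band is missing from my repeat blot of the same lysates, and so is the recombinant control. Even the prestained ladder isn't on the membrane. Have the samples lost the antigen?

Almost certainly not. A missing prestained ladder points to failed transfer, since the ladder is visible regardless of antigen or antibody.

The likeliest cause is a reversed sandwich or swapped leads, which sends the proteins away from the membrane. Next is little or no current, from poor contact, a wrong setting or incorrectly made buffer. If you used PVDF, it may also not have been wetted in methanol.

If you still have the gel, look for the ladder and stain with Coomassie. Plenty of protein remaining suggests a current or contact problem, while an empty gel suggests reversed transfer or failure to bind. Ladder color on the filter paper shows which way it went. An unfixed, moist gel that still holds its ladder can be transferred again straight away.

Otherwise, rerun the same lysates and control with fresh transfer buffer and yesterday's settings. Put the membrane on the positive side of the gel, prewet PVDF in methanol, and check that current flows. Confirm the ladder and lanes with Ponceau S before blocking.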